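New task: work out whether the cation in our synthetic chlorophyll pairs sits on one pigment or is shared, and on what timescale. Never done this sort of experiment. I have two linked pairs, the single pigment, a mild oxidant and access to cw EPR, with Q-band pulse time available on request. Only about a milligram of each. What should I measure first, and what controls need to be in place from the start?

Start with cw spectra of the monomer cation, then both pairs under identical conditions. For unresolved, roughly Gaussian lines, equal sharing narrows the signal by about 1.4. Chlorophyll a cation is about 0.9 mT wide, so the shared equivalent would be near 0.65 mT.

Make 100 microlitre samples at 0.2 mM, costing roughly 20 micrograms of monomer or 40 of pair. Use dry, degassed, acid-free dichloromethane with some toluene, work in dim light, and rehearse on the monomer. Add only 0.3 to 0.5 equivalents of oxidant per molecule to limit double oxidation. Begin at 0.5 mW and 0.1 mT modulation, recording at room temperature, near 200 K and frozen.

Run oxidant-only and unoxidised blanks, and a fourfold dilution, since aggregation and intermolecular exchange can mimic sharing. Check by UV-visible spectroscopy that re-reduction restores the pigment.

Narrowing means sharing faster than roughly 10⁷ to 10⁸ per second, while an unchanged width suggests localisation on that timescale. A change between the two on cooling may let you simulate a rate. A near-infrared intervalence band helps distinguish fast hopping from true delocalisation.

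Request Q-band ENDOR now, at about 50 to 80 K, and store spare samples in liquid nitrogen. Halved proton couplings are stronger evidence than linewidth, though freezing can trap a charge that hops in solution. Include the monomer, since a rate simulation needs its largest proton couplings alongside nitrogen: hopping averages them, so they cannot be treated as fixed broadening. Refit the monomer's residual width with them included before fitting a rate.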